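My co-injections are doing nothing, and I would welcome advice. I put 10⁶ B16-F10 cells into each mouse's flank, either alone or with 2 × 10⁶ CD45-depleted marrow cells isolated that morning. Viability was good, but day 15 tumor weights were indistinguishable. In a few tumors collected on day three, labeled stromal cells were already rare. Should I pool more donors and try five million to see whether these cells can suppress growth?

You are injecting two stromal cells per tumor cell, a ratio at which suppression can disappear altogether. The same preparation may inhibit slightly at equal numbers and clearly at one per ten, so your next move is a twentyfold reduction.

Leave the isolation and the 10⁶ B16-F10 cells unchanged, and compare 10⁵ stromal cells against tumor alone. Run 10⁶ and 2 × 10⁶ alongside, because experience varies between labs and you need to see whether the trend holds in yours. Allow roughly twelve mice per arm and collect tumors at around two weeks. An arm with 10⁵ CD45-positive cells will show whether any benefit is specific to stroma. Repeat the most effective dose with a separate isolation.

The scarcity of labeled cells is no reason to escalate. Even at an effective dose, expect stroma to make up only around one cell in a hundred after a few days, which suggests that it acts early. Record your present result as no detectable suppression at two to one.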